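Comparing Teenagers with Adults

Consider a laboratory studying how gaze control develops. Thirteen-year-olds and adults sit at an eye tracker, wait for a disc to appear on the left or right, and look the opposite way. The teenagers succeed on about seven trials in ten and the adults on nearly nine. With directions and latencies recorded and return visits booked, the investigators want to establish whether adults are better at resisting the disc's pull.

Overall success cannot settle this question, because it combines capture by the cue, lapses of the rule, and when people choose to move. These separate when accuracy is plotted against raw processing time (rPT = saccade onset − cue onset), giving a tachometric curve.

In urgent human tasks and macaque gap tasks, the curve starts at chance, dips near 100 ms, and rises to a plateau. In non-urgent human tasks, reflex-like errors often arrive at 160–250 ms, and latency alone cannot establish their cause. The essential change is therefore to elicit early responses.

1. Remove the fixation point after about 1,000 ms, and make this the signal to move, whether or not the cue has appeared.
2. Present a 100 ms cue after an unpredictable gap of 0–350 ms. Set a deadline 450 ms after fixation offset.
3. Adjust these timings until rPTs span 0–300 ms, with dense coverage at 70–170 ms. Extend the deadline and sampling if either group has not plateaued.
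4. Train to stable performance, then collect several thousand trials per person, retaining fast guesses.
5. Score first saccades within 45° of the goal as correct and within 45° of the cue as errors. Tabulate other directions separately.
6. Pool gaps and plot each person's correct / (correct + errors) in sliding 20–40 ms bins. Fit the maximum of two sigmoids, one falling from 0.5 and one rising.
7. Compare recovery time, the primary score, defined as the rising curve's 75% crossing. Also compare capture, the mean of max(0, 0.5 − accuracy) in a fixed early window, and lapse rate, one minus accuracy on each group's own plateau.
8. Bootstrap trials for confidence intervals, and examine consistency across participants.

Evidence from different laboratories is mixed. Verify in your own data a chance baseline, a well-sampled dip, and conclusions that withstand different angular windows.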